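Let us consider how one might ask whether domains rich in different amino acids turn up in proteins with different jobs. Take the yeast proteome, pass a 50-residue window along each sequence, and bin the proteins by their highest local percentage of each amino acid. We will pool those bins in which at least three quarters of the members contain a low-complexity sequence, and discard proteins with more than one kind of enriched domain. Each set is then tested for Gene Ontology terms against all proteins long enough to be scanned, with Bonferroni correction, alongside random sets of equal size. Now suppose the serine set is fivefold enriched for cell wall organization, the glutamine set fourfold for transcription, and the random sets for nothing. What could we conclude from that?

We might wonder whether the answer depends on our choice of 50 residues. A shorter window would admit brief tracts and a longer one would dilute them, changing the membership at the margins. But the window knows nothing of annotation, and long serine-rich or glutamine-rich regions would qualify across a range of lengths. Shifting borderline members is unlikely to erase fourfold and fivefold enrichments that survive Bonferroni correction while random sets show nothing. We can therefore conclude that, in yeast, domains rich in different amino acids are associated with different jobs: serine-rich domains with cell wall organization, and glutamine-rich domains with transcription.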